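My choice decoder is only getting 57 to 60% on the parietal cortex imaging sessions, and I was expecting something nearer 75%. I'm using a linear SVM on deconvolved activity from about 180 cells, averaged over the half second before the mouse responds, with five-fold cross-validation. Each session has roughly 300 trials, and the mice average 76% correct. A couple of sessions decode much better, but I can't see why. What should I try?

My first bet is overfitting, with 180 noisy cells and only 240 training trials. Z-score each cell within the training folds, balance the classes, and tune C from 0.0001 to 10 by nested cross-validation. If that barely helps, try 10 to 20 principal components.

Next, slide a 200 ms window across the trial, since choice signals can be brief and your average may dilute them. Accuracy should climb during the response. If it doesn't, check frame and trial alignment, then try ΔF/F in case deconvolution is discarding signal.

Compare the good sessions with shuffled labels, using balanced accuracy, because side bias can inflate scores. If they hold up, compare imaging location, depth and movement.

If nothing changes, 60% may be real for those fields. The mice's 76% doesn't set what choice decoding should reach.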